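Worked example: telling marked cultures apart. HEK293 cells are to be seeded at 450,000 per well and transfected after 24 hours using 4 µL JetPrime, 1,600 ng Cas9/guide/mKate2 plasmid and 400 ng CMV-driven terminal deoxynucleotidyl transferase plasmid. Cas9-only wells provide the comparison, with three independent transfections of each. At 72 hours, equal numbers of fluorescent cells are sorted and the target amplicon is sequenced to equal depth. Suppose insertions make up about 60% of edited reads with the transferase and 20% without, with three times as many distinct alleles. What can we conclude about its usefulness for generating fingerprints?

The transferase makes Cas9 marking more useful for fingerprinting. It adds untemplated nucleotides at the cut, tripling both the insertion share and the number of distinct alleles, so independently marked cultures should be easier to tell apart. Might it also harm the cells? Expression is transient, and the enzyme acts mainly at existing DNA breaks, so substantial extra killing is unlikely. More importantly, equal numbers of fluorescent cells were sorted and sequenced to equal depth, so the diversity was measured in cells that came through the treatment. Losing cells would tend to remove alleles, and could not plausibly create a threefold gain. Including the transferase gives a richer fingerprint.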